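When the part of a sample that is removed differs from the part that is kept, the remainder cannot speak for the whole. In brain scanning, frames spoiled by movement are cut out. Head motion averaged over the remaining frames can then look ordinary in someone who lost much of the scan, so analysts must also count what was removed. A quality measure is useful only if it responds to the loss in question.

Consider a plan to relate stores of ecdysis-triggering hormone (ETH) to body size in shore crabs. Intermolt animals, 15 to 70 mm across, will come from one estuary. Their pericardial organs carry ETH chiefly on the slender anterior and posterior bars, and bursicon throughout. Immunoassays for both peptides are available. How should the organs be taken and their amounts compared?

Dissection does the cutting here, and the bars are the missing frames. Bursicon resembles the motion average, since it can look normal after the important part has gone. If bars are harder to recover from small crabs, as seems likely, their ETH will read low and stores will appear to rise too steeply with size. The likeness is one of logic only: software counts its deletions, whereas a dissector must record them by eye.

Incomplete recovery alone can make ETH appear about 95% depleted, and an evenly distributed peptide cannot correct for a loss so local. Dissect out to the bars beside the branchiocardiac veins, and score both regions before extraction. Reject incomplete organs on anatomy, never on their assay values, and report rejections by size class. Within one class, compare complete and deliberately trimmed organs to measure the artifact. Then fit the size relationship to intact organs only, stating amounts per organ.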